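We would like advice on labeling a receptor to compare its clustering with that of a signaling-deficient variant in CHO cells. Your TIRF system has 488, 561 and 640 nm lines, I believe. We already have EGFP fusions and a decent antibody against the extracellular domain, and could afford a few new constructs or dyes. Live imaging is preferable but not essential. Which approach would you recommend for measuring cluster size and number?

I would use an extracellular SNAP-tag on both receptors, labeled with a cell-impermeant dye. This restricts the signal to receptor labeled at the surface and supports both live TIRF and dSTORM. Assuming those three lines, use 640 nm for its low background.

Insert the tag after the signal peptide, check that wild type still signals, and aim for low, matched surface expression. Label with 1 to 5 µM SNAP-Surface Alexa Fluor 647 for 15 to 30 minutes, wash three times and image promptly.

TIRF gives spot density and brightness, but cannot size clusters below about 250 nm. For those, estimate relative receptor content from brightness, or use dSTORM with correction for repeated blinking. Fix with 4% formaldehyde plus 0.2% glutaraldehyde, since receptors can stay mobile in formaldehyde alone.

The alternatives are:

- A directly labeled Fab from your antibody is best for untagged receptor, provided it does not disturb ligand binding. Use whole antibody only after fixation, because it crosslinks receptors.
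- Your EGFP fusions are fine for a pilot, but introduce A206K into both before quantifying, because EGFP's weak dimerization can inflate clustering. Sharing the tag does not cancel this out, since it may affect whichever receptor is more concentrated locally, even at matched expression.

Analyze about 20 to 30 cells per variant in each of three experiments with identical settings. Plot clustering against each cell's surface intensity, since a signaling-deficient receptor may internalize less and look more clustered simply through higher density.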